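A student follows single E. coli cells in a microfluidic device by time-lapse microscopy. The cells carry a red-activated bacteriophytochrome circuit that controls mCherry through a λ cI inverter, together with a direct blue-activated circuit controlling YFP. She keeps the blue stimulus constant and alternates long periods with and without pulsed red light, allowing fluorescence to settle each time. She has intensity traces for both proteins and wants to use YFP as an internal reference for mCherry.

**Question 1. During which periods might YFP be lowest, and why?**

Provisionally, it will be lowest without red. List each intermediate regulator under every lighting condition. With red absent, cI is high and mCherry is off. With red present, cI declines and mCherry appears. Counting only fluorescent protein suggests that YFP should suffer during red periods, but cI can reduce expression from a circuit with no intended cI site. YFP could therefore rise alongside mCherry, and dividing by it would understate the induction. She should also check the maps for shared repressors. If YFP had its own cI inverter, the common pool would make both outputs require both colors.

**Question 2. What should she measure and calculate?**

She should record both reporters over combinations of red and blue intensity, including zero for each. Pulses are converted to average intensity by multiplying the peak by the fraction of time on. Low settings matter because half-maximal activation can occur at 1–2 µW/cm², and strong blue may also stimulate the red sensor.

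In place of fluorescence per OD, she can take P as background-subtracted YFP per cell area. At one inducing blue setting, she calculates R = P(mCherry on) / P(mCherry off) from the plateaus. Repressor-associated suppression pushes R above one, and output burden pushes it below. A value close to one may reflect either independence or offsetting effects.

**Question 3. How can she identify the cause?**

She should run the same schedule on cells with the red sensor but no inverter. Steady YFP there, against changing YFP in the original, implicates the inverter. It does not distinguish stray DNA binding from physiological effects. Nor does it match burden, since the response reverses and peak output can be around sevenfold lower.

Two further checks are proposed but unproven. Deleting mCherry while retaining cI should preserve suppression and remove reporter burden, and a binding-defective cI would test the need for DNA binding. The effect rests on evidence from one strain and is not universal, so her own controls must decide whether YFP is a usable reference.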